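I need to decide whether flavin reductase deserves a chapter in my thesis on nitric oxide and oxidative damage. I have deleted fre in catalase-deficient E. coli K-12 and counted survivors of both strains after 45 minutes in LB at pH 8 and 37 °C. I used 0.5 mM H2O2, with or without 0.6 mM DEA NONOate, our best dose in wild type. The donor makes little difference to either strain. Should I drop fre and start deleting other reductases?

Keep fre for now, and repeat the comparison with 0.06 mM donor. You can only see a deletion remove sensitization under conditions where its parent is sensitized.

Your 0.6 mM works well in wild type mainly by inhibiting catalase. The remaining route, in which blocked respiration promotes iron reduction and Fenton damage, saturates near 0.03 mM. Additional NO protects against peroxide, possibly by binding iron, although that mechanism is unproven. Your dose could therefore make any reductase look irrelevant.

First, cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2 in the catalase-deficient parent. Give priority to 0.06 mM donor with 0.5 mM H2O2.

Next, convert counts to surviving fractions, S, and compute I = log10[S(both) / (S(donor) × S(H2O2))]. Choose a pair with clearly negative I, which indicates sensitization.

Finally, test both strains at that pair, each with its own controls. If Fre carries the effect, deleting it should bring I close to zero. Base your chapter decision on that comparison.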